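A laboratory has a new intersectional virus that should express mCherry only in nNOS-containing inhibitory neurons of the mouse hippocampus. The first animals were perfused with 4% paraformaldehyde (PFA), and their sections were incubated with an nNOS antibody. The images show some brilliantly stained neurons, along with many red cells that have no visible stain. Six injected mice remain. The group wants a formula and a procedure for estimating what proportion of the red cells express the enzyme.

A neuron scores as positive only if it contains nNOS and the antibody can detect that nNOS in its soma. Let p be the fraction of red cells expressing the enzyme, and d the probability of detecting it in such a cell. With negligible false positives, the observed fraction is

f = p × d.

Reading f as p assumes that d equals one. Yet 4% PFA can hide about half the otherwise detectable somata, probably by masking epitopes. Brilliant cells offer no reassurance, because weak expressers drop below threshold first. Counting more cells only measures the wrong product more precisely, so the procedure must raise d.

1. Lower the concentration as well as the time. Fix briefly in 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no 4% perfusion. A shorter 4% post-fix cannot be assumed to help.
2. Pilot the duration, which is not established. Decapitate under deep anesthesia and immerse hippocampal blocks at 4°C for one, two or four hours. Take the shortest time that preserves structure and mCherry throughout.
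3. Wash promptly, support the soft tissue in agarose, and cut vibratome sections of about 50 µm.
4. Stain 4% tissue in the same batch, matching stimulation history because activity may alter staining. With p comparable, a difference in f reflects d. The evidence is limited, and this shows the gain for your antibody.
5. For each mouse, compute 100 × double-positive somata / all red somata, and state the fixation.

Two assumptions still need attention. False positives must stay rare, but light fixation also reveals nNOS in pyramidal cells and their dendrites. Assign signal in thin confocal planes, and never use those cells as negative controls. Also, d remains below one because some neurons stain only in their processes, so inspect those and report f as a lower bound. Test for leak directly in injected mice lacking either recombinase.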